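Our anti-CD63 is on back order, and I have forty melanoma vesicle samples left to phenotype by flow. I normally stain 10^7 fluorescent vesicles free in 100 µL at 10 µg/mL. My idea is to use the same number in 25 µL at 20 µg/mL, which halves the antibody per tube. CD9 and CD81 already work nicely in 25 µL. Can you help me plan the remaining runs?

Scale down the vesicles along with the liquid. Keeping all 10^7 in 25 µL could cost you about three quarters of your CD63 positives, and 20 µg/mL may not win them back. CD9 and CD81 can tolerate a reduction that CD63 cannot. Try 2.5 × 10^6 vesicles in 25 µL at 10 µg/mL, using just 250 ng. Run this beside your original reaction, with matched isotypes, and switch only if the percentages agree. Also check that a lower input, larger volume or higher dose adds no positives. Each marker needs its own such test.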